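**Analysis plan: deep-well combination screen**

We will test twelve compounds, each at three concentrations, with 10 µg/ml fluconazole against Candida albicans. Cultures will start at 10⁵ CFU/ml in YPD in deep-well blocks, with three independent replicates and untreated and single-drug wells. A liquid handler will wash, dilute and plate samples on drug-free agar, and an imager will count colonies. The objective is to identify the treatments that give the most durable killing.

Wells with equal counts after one day can have very different counts after three. With fluconazole, cyclosporin A matches brefeldin A at 24 h but then permits regrowth, whereas brefeldin maintains suppression. The primary endpoint will therefore be viable count at 72 h.

Every well will be sampled at 0, 24, 48 and 72 h, regardless of appearance. Plating will include 100 µl undiluted, giving a 10 CFU/ml detection limit, and late dilution series will be wide enough to count dense cultures.

Net kill will be log₁₀(starting CFU/ml) − log₁₀(72 h CFU/ml), with three logs considered fungicidal. For wells yielding colonies at 72 h, rebound will be log₁₀(72 h CFU/ml) − log₁₀(lowest CFU/ml), assessed against replicate variation. Undetectable counts will be set to the limit and the results reported as bounds.

Each concentration will be ranked as a separate treatment, since a ranking applies only to the doses used. Killing at 24 h will be tabulated separately. Treatments with the lowest mean log counts at 72 h will advance, with all undetectable treatments sharing first place.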